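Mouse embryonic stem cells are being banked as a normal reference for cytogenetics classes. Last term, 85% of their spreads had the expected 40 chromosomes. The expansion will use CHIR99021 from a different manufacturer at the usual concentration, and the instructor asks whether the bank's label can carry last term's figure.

The bank's euploid fraction reflects its starting cells plus errors acquired during expansion. Last term's figure captures only the former. In rat cells, another manufacturer's CHIR99021 can double aneuploidy within roughly three passages without visibly affecting growth. Whether mouse cells respond similarly is unknown, so measure it before expanding. Keep the stock frozen, split one vial between both products for at least three passages, and karyotype about 55 spreads from each. Adopt the replacement only if the comparison rules out an unacceptable decline, and label the bank from its own count.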